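# When untreated subjects survive a "uniformly lethal" challenge

## Untreated survival can look like protection

Untreated animals sometimes survive a challenge that has been reported to kill them all. This happens in African green monkeys given the Malaysia strain of Nipah virus. Some animals with confirmed infection mount an antibody response and are alive a month later without treatment, although with brain inflammation.

That undermines a tempting design for small survival trials: assume zero untreated survival, keep one token control, and credit every treated survivor to the treatment. Suppose that untreated survival is really 50%. The lone control still dies half the time, while an inert treatment appears to save about half its group. A few treated survivors beside one dead control therefore cannot establish protection.

## Why a published zero may not hold

A claim of uniform lethality can rest on a single subject tested near the relevant conditions. One death is compatible with true survival as high as 95% (the one-sided 95% upper confidence limit). What matters is how many untreated subjects faced conditions comparable to yours.

Such sparse testing is a possible reason for unexpected survivors, although lethality may also really differ between setups, for example with animal source or euthanasia criteria. Either way, concurrent controls measure the baseline that applies to your trial.

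## Check the baseline and allow for surviving controls

Compare untreated survival under your own conditions, endpoint and follow-up with the published zero, using the trial's own control group if subjects are scarce. Any survivor with confirmed infection shows that the challenge is not uniformly lethal in your setup, whereas a few deaths without survivors leave the question open.

The first design to try is a concurrent control group sized on the assumption that some controls will survive. When survival is the main endpoint in this model, six subjects per group is a suggested but untested minimum, to adjust with a power calculation over plausible survival rates. If untreated survival is about half, groups that small usually fail to demonstrate even complete protection.

## When fewer controls are enough

How often lethality claims fail with other strains, exposure conditions, species or stresses isn't established, but the arithmetic applies to any survival trial. A smaller control group is defensible when many recent untreated subjects in the same setup have consistently died. Without that record, plan for some controls to survive, and judge protection by the difference between the treated and concurrent control groups.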